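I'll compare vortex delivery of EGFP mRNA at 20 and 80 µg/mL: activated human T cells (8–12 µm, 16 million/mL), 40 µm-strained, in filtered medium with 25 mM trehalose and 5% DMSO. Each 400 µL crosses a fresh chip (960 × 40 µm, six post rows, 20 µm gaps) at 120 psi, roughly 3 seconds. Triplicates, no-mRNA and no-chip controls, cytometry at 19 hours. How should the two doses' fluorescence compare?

I picture a T cell waiting in the mRNA mixture, taking up almost nothing. It then passes through gaps wider than itself, is buffeted by vortices for well under a millisecond, and admits some surrounding fluid before resealing over seconds to minutes. Pressure, DMSO and trehalose are the same at both doses, so it should open and recover similarly, admitting about four times as much mRNA at the higher dose.

Could that overwhelm its translation? For a transcript of about one kilobase, 20 µg/mL is roughly 35 molecules per femtoliter. If a 500 fL cell exchanges an illustrative 1% of its volume, it receives roughly 200 copies, or 700 at the higher dose. An activated T cell contains on the order of a hundred thousand messages or more, so uptake would need to be far greater to saturate it. Innate RNA sensing could trim expression, particularly with unmodified transcripts, but I wouldn't expect it to erase the difference with clean, capped mRNA.

I also wonder whether the mRNA survives the wait, which is much longer than the three-second run. Serum nucleases could destroy it quickly, but with serum-free medium, washed cells and mixing just before each run, losses should be small. Equal waits should also remove similar fractions at both doses. Once inside, the message is translated for hours, and EGFP is stable enough that the 19-hour signal still reflects the delivered amount.

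I expect 80 µg/mL to give roughly four times the background-subtracted mean fluorescence of 20 µg/mL across live cells, perhaps somewhat less, with similar viability. The percentage positive should rise by less, because additional mRNA cannot enter cells that never opened. I'd compare means over all live cells, since newly detectable dim cells compress the ratio within the positive gate.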